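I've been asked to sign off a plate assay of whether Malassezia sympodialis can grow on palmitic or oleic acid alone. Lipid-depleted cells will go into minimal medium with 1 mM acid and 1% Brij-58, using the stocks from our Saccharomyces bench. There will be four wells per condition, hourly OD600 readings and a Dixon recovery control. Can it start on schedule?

The dispersing agent has come along with the recipe, and nothing tests it in the new species. If a vehicle is wrong for the cells, anything offered in it can look inedible. Empty wells here might therefore reflect the Brij, and I would record two usable acids as unusable.

There are grounds for suspicion. Despite working for Saccharomyces mutants, Brij-58 gives no growth of starved M. furfur or M. pachydermatis on these acids, whereas 1% Tergitol NP-40 does. The mechanism is unknown, so I can't assume that either outcome extends to M. sympodialis.

I'll ask for a pilot first, with each detergent at 1%, alone and with each acid at 1 mM. The new stocks will be 10 mM in 10% Tergitol, warmed and filtered. If only Dixon gives growth, the question stays open. If an acid works in Tergitol but not Brij, and Tergitol alone stays clear, we change carrier.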